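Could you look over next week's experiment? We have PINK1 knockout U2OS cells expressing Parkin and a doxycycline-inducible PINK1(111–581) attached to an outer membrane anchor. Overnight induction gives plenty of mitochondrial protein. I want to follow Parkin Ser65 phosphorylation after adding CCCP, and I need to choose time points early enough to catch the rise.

Your anchor bypasses the TOM complex, so there may be no rise to catch. Even abundant anchored PINK1 can leave Parkin and ubiquitin without detectable phosphorylation after depolarization. Activity better tracks TOM delivery plus an intact helix, starting at Ile111, packed against the C-terminal extension.

Put an HSP60 presequence on 111–581 instead. Compare both fusions with wild type and kinase-inactive D384A at controlled expression, blotting both phosphorylated substrates after three hours of vehicle or 10 µM CCCP. Evidence on anchors is limited and labs disagree, so check yours before scheduling time points.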